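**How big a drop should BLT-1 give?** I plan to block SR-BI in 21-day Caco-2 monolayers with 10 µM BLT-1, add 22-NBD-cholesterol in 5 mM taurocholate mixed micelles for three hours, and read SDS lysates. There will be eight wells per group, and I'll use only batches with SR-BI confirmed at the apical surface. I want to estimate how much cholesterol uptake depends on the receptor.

**Best answer.** Most people would ask whether your cells express enough SR-BI, but your batch selection covers that.

I'd look at your reliance on a single labelled version of a small molecule. An added group can be a large fraction of the whole, changing its contacts even while it ends up in the expected place. Some small secreted fungal proteins, for example, reach the correct compartment when tagged but no longer function, while a relative tolerates the same tag. Nobody knows why they differ.

Likewise, getting into a cell doesn't show that NBD-cholesterol took cholesterol's route. Under your conditions it probably enters passively, and you should expect essentially no drop. You might then dismiss a receptor that is working well.

This probe can mask a large SR-BI contribution, whether you use eight wells or eighty. The same BLT-1 treatment reduces 21-methylpyrenyl-cholesterol uptake by more than 60%. Reports on NBD conflict, however: high-dose ezetimibe can lower its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages, so validate it before calling it a passive control.

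Run a small pilot with each probe at 5 µM. If only pyrene falls, that supports specific inhibition, and you should measure with pyrene. If both fall, see whether the effect persists without SR-BI. If neither does, check your inhibitor's activity.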